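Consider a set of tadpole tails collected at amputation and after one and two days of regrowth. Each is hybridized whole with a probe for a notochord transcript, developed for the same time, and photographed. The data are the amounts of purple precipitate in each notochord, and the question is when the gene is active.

Before saturation, color is roughly proportional to transcript × reagent access × development time. Holding time constant therefore isolates transcript only if access is constant too. Yet access drops as epithelium covers the cut notochord. It follows that conditions must bring the least accessible, healed specimens above the detection threshold. Aid entry with 15 minutes of proteinase K, limit background with 10-minute washes in PBS containing 0.2% Tween, and accumulate color for 24 hours in BM Purple plus levamisole. These values are empirical and thinly tested, and access may remain unequal, so verify trends by hybridizing on sections.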